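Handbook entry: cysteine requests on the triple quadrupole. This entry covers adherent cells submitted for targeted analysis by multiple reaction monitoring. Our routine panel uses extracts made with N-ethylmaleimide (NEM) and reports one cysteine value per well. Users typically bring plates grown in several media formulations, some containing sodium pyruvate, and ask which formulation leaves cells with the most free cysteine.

1. Extract in 80% methanol without NEM. Even mild capping pulls cysteine off pyruvate, counting bound cysteine as free and potentially erasing differences between media.
2. Tune transitions for 1DC and 3GC (positive precursor m/z 194) using labelled standards. These irreversible cysteine–triose phosphate conjugates form in living cells and track the free pool.
3. Separate them by HILIC, because they are isomers.
4. Report standard-normalised fold changes at matched cell volume, since surrogates cannot give concentrations.
5. Measure triose phosphates alongside, because changing these precursors also changes the conjugates.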